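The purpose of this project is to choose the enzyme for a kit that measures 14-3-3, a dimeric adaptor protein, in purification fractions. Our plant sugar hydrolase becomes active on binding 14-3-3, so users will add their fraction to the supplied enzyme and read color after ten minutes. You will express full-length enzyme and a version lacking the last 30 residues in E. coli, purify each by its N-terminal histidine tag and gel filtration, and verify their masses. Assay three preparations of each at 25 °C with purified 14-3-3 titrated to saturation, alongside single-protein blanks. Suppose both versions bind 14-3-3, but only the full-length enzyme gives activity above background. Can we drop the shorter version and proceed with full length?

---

A useful kit enzyme has to turn the presence of 14-3-3 into color, and on the supposed result only the full-length version does. Is there any way that comparison could be misleading?

I first wonder whether the shorter protein might simply lose activity between purification and assay. Three preparations make an isolated accident unlikely, gel filtration removes gross aggregates, and titration to saturation rules out weaker binding as the explanation. It could still be subtly misfolded or unstable at 25 °C, but that would also disqualify it. Choosing between the two does not require knowing why it fails.

Could the full-length enzyme be losing its tail to bacterial proteases? An N-terminal tag would recover clipped molecules too, and those could bind 14-3-3 without producing color. However, 30 residues amount to roughly 3 kDa, a loss the mass check should reveal, and the preparations demonstrably respond. Even if some clipping occurred during a user's ten-minute incubation, starting with an enzyme that already lacks the tail would offer no advantage.

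What about phosphorylation, which many 14-3-3 partners need and E. coli generally does not supply? That would concern me if neither protein responded. Here the bacterial full-length product both binds and becomes active, so the material as made has what it needs.

Finally, might color accumulate for some other reason, such as spontaneous substrate breakdown or a contaminating hydrolase? Substrate breakdown would appear in both single-protein blanks, and a contaminant would appear in the blank for whichever protein carried it. A signal that exceeds those blanks and saturates with added 14-3-3 is what real activation should look like. The enzyme-only blank would also expose a truncation that was permanently switched on, which would be equally useless as a sensor.

Yes, drop the shorter version and proceed with full length. I am confident in that choice, because binding without a change in activity gives the kit's users nothing to read.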